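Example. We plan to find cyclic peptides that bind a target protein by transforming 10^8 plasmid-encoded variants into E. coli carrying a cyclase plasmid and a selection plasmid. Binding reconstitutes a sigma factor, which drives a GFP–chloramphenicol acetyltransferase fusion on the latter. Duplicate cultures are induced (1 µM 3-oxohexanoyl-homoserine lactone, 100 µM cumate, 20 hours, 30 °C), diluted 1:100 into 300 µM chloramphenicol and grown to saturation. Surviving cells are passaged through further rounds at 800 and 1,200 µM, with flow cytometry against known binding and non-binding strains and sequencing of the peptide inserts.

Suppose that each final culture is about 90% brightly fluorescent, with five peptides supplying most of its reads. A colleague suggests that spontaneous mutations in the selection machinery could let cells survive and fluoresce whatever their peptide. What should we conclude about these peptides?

The five peptides are candidates, but we cannot yet conclude that any of them binds. The colleague's explanation could produce this whole result.

The question is whether escape mutants are rare compared with real binders. A promoter-creating point mutation, an insertion sequence or a rearrangement upstream of the reporter could make its expression independent of the sigma factor. At a rough frequency of 10^-7 to 10^-5 per cell, 10^8 transformants would include ten to a thousand such mutants, with more arising during growth. Real binders in a random library could easily be as rare, or absent.

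The protocol then favours these mutants. Because whole cells are passaged, each peptide stays linked to its original host and selection plasmid, and an irrelevant peptide is enriched along with any escape mutation. Raising chloramphenicol to 1,200 µM rewards the strongest expression, which may well be constitutive. A few winning clones would dominate the reads in either case.

Fluorescence offers no independent confirmation, since GFP and the resistance enzyme are one protein. The control strains show what bright and dark cells look like, but cannot reveal why a survivor is bright, and sequencing the inserts misses mutations elsewhere. Finding the same peptides in both cultures would be encouraging, although duplicates split from one transformed pool can inherit the same mutants.

To decide, we should reclone each insert into clean vector, transform fresh cells carrying unselected cyclase and selection plasmids, and measure fluorescence without chloramphenicol. A real binder will again give inducer-dependent fluorescence with the target and remain dark with an unrelated bait, while a passenger peptide will lose its signal. Peptides that pass merit a direct binding assay. In future selections, moving the inserts into fresh cells between rounds would keep escape mutants from taking over.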